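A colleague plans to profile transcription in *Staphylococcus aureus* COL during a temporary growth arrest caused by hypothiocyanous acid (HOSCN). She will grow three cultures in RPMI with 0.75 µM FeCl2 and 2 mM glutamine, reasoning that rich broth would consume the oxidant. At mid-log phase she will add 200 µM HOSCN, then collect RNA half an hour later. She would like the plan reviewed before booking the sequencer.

The medium needs to change. In this RPMI, mid-log COL shows no notable delay even at 250 µM HOSCN, so she would be sequencing growing cells and might blame a good stock. In LB, about 135 µM stalls growth for an hour and 250 µM for two, after which the normal rate returns. The reason for the difference is unknown.

She should make HOSCN fresh with lactoperoxidase, filter out the enzyme, and quantify the product by bleaching of 2-nitro-5-thiobenzoate. When three independent LB cultures reach an OD540 of 0.5, she should split each and give the halves 176 µM HOSCN or an equal volume of buffer. Thirty minutes is a workable harvest time, and the leftover culture should be followed for about four hours.

Before sequencing, she needs viable counts at harvest that are no lower than before treatment, since regrowth can conceal partial killing. A Northern blot should also show roughly 30-fold induction of the reductase gene *merA*.

I recommend going ahead in LB at 176 µM.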